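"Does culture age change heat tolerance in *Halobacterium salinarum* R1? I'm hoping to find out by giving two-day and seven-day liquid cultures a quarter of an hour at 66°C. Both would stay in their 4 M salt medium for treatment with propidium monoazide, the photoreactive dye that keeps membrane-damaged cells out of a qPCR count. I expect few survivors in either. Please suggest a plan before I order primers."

"Order primers for a 579 bp 16S product. In brine, heat-killed R1 keeps amplifying despite standard dye treatment, which could bury your age difference. You need that long product plus EDTA, even after lowering the salt. Before dyeing, incubate cells for 10 minutes with 5 mM EDTA in 2 M NaCl, 25 mM KCl and 15% sucrose. Confirm by live/dead staining that this handling spares heated survivors of both ages. Require a dye-induced delay near zero for unheated cells and at least ten cycles for killed ones (70°C, 10 minutes), then compare your cultures."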